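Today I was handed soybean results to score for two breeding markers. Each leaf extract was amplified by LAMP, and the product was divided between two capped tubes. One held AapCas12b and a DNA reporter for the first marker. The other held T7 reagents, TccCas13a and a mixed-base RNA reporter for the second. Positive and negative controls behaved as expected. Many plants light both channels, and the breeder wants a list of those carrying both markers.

Dismissing the double positives as reporter crosstalk would cost the breeder the very plants she wants. That concern belongs to assays in which both enzymes share a reaction. There, activated AapCas12b can cut the mixed-base RNA reporter, making its own target light both channels. Labs have had mixed experiences with this, so if we ever merge the reactions, I should check the RNA channel with the Cas12b target alone.

These products, however, were divided before detection. The tube holding the RNA reporter contains no AapCas12b, and enzyme in another capped tube cannot reach it. I have no reason to replace TccCas13a or order a poly(U) reporter.

I will score the run normally. For each detection reaction, I subtract its own no-target background and apply its established positive threshold. The controls passed, so any plant above threshold in both tubes goes on the list as carrying both markers. Plants above threshold in just one tube are recorded as positive for that marker.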